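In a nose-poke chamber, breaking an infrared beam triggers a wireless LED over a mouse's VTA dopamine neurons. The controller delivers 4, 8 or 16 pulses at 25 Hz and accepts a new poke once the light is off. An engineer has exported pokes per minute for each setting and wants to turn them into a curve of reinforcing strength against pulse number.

A curve drawn straight from these counts could show a plateau where reinforcement is still rising. To see why, write the mean interval between pokes as m + h, where m is the minimum movement time and h is hesitation. The rate is 1/(m + h).

Suppose each train briefly invigorates the mouse. If another is available at once, even a weak train keeps h near zero, and every setting gives about 1/m. Now impose a gap. Hesitation grows for trains whose effect fails to bridge it, so rates diverge. With too long a gap, all trains fail.

It follows that the port should be disarmed briefly, starting at 1 s from train offset. Test each train without cues in 10-minute blocks at 0, 1, 3, 10 and 0 s. Count all pokes in the last five minutes, take square roots, and test the within-mouse interaction of train and gap.

The useful gap must be found on this rig, since evidence is limited and labs disagree. Mice may fade at 3 s, while rats can bridge 20 s. Pilot ratios of 5–10 as well, remembering that they risk collapse and are supported only for comparing frequencies in rats.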